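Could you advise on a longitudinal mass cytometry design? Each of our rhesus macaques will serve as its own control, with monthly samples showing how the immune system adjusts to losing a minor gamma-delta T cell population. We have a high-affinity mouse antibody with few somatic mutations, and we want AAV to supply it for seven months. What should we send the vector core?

Send your unchanged mouse variable domains on rhesus IgG1-LS, in a cassette with three miR-142 target sites. Pilot intramuscular AAV9 at 3 × 10^12 genome copies/kg in seronegative animals. Omit immunosuppressants, which would confound every comparison with baseline. Such chimeras can deplete for many months, and the familiar rejection of vectored HIV antibodies may partly reflect their heavy mutation. Experience is narrow, so test durability for your target. Reconsider the design if anti-drug antibodies rise, serum antibody crashes, and the population returns.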